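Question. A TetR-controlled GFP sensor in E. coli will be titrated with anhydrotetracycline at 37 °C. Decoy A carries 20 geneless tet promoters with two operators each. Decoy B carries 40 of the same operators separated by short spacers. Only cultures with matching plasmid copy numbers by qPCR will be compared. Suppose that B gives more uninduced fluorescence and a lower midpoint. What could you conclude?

Model answer. Unequal plasmid dosage is the obvious worry, but the qPCR requirement excludes it.

The decoys match in how many sites they offer and differ in what surrounds those sites. A site removes a protein from circulation only while that protein occupies it, so anything else happening on the same DNA can change its worth. In A, RNA polymerase can initiate even though no gene follows, and this may hinder TetR binding. Anyone treating the decoys as equivalent would underestimate B, and might blame its brighter baseline on a damaged sensor.

The result is in fact the expected one. At equal operator count, bare operators sequester TetR more effectively than operators inside intact promoters. With less repressor free, leak rises, fold induction falls and less inducer is needed. You could conclude that B is the stronger decoy, but not that transcription is the reason, since the arrays also differ in spacing.

To learn how much stronger it is, build both designs with 10, 20, 40 and 80 operators, and use the empty backbone as zero. Extend the titration downward for B, and plot midpoint, leak and fold induction against sites per cell. Take the relative potency from the site counts that give equal effects.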